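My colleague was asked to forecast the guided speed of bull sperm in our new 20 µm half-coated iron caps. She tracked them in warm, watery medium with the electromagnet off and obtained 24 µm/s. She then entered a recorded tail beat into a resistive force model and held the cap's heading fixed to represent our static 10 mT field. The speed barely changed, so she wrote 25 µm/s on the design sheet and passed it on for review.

Replace the forecast with about 1.6 times the field-free speed, roughly 38 µm/s, and confirm it with the electromagnet on. Fields of 5–10 mT can speed up capped sperm by around 60–70% without altering beat frequency. The probable cause is a different waveform when head yaw is restrained. Her model reused the recorded beat, so it excluded a response that can count for as much as drag. Her figure could be more than a third too low.

For confirmation, she should collect three-second movies at about 500 frames per second, at zero and 10 mT. Positions smoothed over 0.1 seconds will give speed, and flagellar curvature will give frequency. Their ratio, the distance covered per beat, is where the gain should appear. Switching the field during one cell's run should raise and lower its speed, while empty caps should show no drift.

The sheet should mark the new figure as provisional until then, because the factor comes from sparse evidence and the waveform explanation remains unconfirmed.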